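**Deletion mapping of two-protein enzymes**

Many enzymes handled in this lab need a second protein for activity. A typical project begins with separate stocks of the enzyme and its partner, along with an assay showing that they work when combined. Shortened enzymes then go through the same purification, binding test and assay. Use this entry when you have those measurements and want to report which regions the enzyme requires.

Each shortened enzyme in that workflow was made without its partner. If the partner acts as a chaperone, a truncation can end up inactive yet still bind, even though full length reconstitutes perfectly.

1. Co-express every truncation, and full length, with the partner. This matters most, because protection may be needed during synthesis.
2. Purify by a tag on the enzyme's untruncated end and gel filter, because aggregates distort rates.
3. Quantify both proteins, match enzyme concentrations, and add partner until rates plateau, because dilution separates weak complexes.
4. Assay partner alone and a co-expressed dead mutant to reveal contaminants.
5. Repeat the mixing assay alongside, normalizing to full length within each route, so that preparation effects become visible.
6. Call a region unnecessary for catalysis if co-expression gives activity. Suspect a true requirement only when both routes fail despite a soluble, unaggregated complex, since misfolding also abolishes activity.
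7. Measure kinetics and test in cells before claiming more. Such rescue is sparsely documented, may be partial, and shows dispensability only in vitro.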